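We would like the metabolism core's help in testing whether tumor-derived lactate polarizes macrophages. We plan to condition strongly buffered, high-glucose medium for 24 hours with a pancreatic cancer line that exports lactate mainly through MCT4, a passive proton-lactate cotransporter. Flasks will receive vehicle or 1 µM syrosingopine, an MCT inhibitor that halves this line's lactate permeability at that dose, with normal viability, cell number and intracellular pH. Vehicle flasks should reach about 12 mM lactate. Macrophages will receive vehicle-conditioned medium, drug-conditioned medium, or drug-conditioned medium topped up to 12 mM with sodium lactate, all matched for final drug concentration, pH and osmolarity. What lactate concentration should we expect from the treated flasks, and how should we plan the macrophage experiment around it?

Half the permeability suggests 6 mM, but that proportionality belongs to initial-rate assays, where the gradient is fixed. Over 24 hours, these cells set their own gradient. If glycolysis keeps making lactate, it builds up inside until a passive carrier exports it as fast as before. Halving permeability then simply doubles the required gradient, though results differ between labs, and in some lines output stays lower.

Could the cells retain enough to matter? Assuming a million cells per milliliter at two picoliters each, they occupy 0.2% of the volume. Even an extra 20 mM inside would withhold only 0.04 mM from the medium, about five minutes of production. Neither storage nor the adjustment period can account for a missing 6 mM.

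So a large fall requires less net lactate production. Death, slower growth and acidification could do that, but viability, cell number and intracellular pH are normal. Glucose is plentiful, and strong buffering limits the external acidity that would oppose export. Higher internal lactate could still raise NADH enough to slow glycolysis, or divert pyruvate into mitochondria. That remains a risk, though I would expect it mainly with much deeper inhibition, since glycolytic cancer cells generally have export capacity to spare.

I therefore expect close to 12 mM, perhaps 10 to 12, and I am fairly confident it will be far above 6. The three macrophage groups would then receive almost the same lactate, and the top-up would add almost nothing. Equal polarization would say nothing against lactate, while a difference could reflect other secretions changed by the drug. Raising the dose would invite more of those changes.

I would ask the core to measure lactate in a small set of vehicle and treated flasks at 24 hours before committing any macrophages. Expecting little separation, I would build the experiment on vehicle-conditioned medium dialyzed against fresh medium, with lactate restored to 0, 6 or 12 mM at matched pH and osmolarity. Because dialysis removes other small molecules too, undialyzed medium should be the reference that the add-back has to reproduce. I would plan on roughly 12 mM from the treated flasks and create the lactate difference after conditioning.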